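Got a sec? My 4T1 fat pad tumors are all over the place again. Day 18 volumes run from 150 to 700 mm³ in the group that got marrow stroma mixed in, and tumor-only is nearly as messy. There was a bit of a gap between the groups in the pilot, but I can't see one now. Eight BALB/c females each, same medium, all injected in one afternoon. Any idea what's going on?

My best bet is uneven injections, since both groups are messy. In order, I'd suspect:

1. Cells settled or deteriorated over the afternoon. Keep aliquots on ice, remix and load per mouse, alternate groups, and finish within an hour.
2. Some doses leaked or missed the pad. Inject 30 to 50 µL slowly into the fourth pad and pause before withdrawing.
3. Caliper error inflated the spread. Use one blinded measurer and check against tumor weights.

Plot volume against injection order first. A downward trend implicates the suspension, while tumors stuck to the skin suggest placement. If scatter persists, expose the pad surgically and inject in 50% Matrigel.

The pilot gap may have been chance, and eight mice could hide a modest effect, so compare whole growth curves and size the repeat using this spread. If tighter groups still overlap and you're using fresh stroma at 1:1 or more, try one stromal cell per ten tumor cells, since suppression can fade at higher doses. This may not hold everywhere, so check both ratios side by side.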